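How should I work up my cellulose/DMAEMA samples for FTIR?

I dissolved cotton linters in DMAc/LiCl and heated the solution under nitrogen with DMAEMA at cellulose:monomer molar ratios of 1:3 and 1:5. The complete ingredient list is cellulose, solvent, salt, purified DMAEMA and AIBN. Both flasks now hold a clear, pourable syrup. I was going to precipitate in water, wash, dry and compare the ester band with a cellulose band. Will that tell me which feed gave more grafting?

Best answer: Yes, your plan suits this recipe.

Direct precipitation causes trouble when a divinyl crosslinker such as methylenebisacrylamide is in the flask. The monomer can then form insoluble microgel particles, which become enclosed in the cellulose when water is added. They survive washing and get counted as graft, so they have to be centrifuged and filtered out beforehand. Your ingredient list has no crosslinker. The ungrafted PDMAEMA should therefore be soluble chains, which ordinary washing is meant to remove.

Go ahead as follows.

1. Pour each syrup slowly into a large excess of stirred deionized water. Break up any lumps so that soluble material can diffuse out.
2. Soak the solids for about five days, replacing the water every two days. This removes DMAc, LiCl, monomer and free polymer. Keep the water cool, since PDMAEMA becomes less soluble on heating.
3. Dry under vacuum until the mass stops changing.
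4. Record spectra of both products and your starting linters with the same settings and baseline treatment.
5. Calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹), which is the PDMAEMA ester intensity divided by the cellulose glycosidic intensity. Measure several portions of each product, and check that the difference between feeds exceeds the scatter.

Give the washing the most care, because free and attached chains have the same ester band. You can check it by soaking a portion again, drying it and remeasuring. If R falls, keep washing.

Report R as a relative grafting index. It does not prove covalent attachment, since some chains may stay physically trapped. To gauge that contribution, mix separately prepared linear PDMAEMA into cellulose solution and give it the same workup. If you later need mass percentages, calibrate with blends of known composition.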